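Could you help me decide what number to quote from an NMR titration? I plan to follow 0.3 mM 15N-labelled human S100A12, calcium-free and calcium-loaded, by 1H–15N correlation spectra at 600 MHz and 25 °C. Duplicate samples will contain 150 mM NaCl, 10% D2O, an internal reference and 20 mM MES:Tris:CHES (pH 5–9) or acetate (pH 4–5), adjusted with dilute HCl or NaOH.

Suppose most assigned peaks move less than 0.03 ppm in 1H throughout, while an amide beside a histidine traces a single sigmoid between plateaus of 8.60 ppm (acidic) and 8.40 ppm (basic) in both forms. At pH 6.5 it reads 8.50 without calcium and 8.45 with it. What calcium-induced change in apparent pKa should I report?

A peak that moves smoothly along a single sigmoid indicates fast exchange, so its position is the population-weighted average of the protonated and unprotonated shifts. Both forms share the same plateaus, and the protonated fraction is therefore (observed shift − 8.40)/0.20.

Without calcium, 8.50 ppm corresponds to a fraction of 0.50, so the apparent pKa equals the pH, 6.50. With calcium, 8.45 ppm corresponds to 0.25. The Henderson–Hasselbalch equation then gives pKa = 6.5 + log(0.25/0.75) = 6.02.

Before attributing that to local protonation, it is worth asking whether the protein unfolds towards pH 4 or 9, since the calculation depends on the plateaus. Unfolding would collapse the amide dispersion, with many peaks moving by tenths of a ppm or disappearing and being replaced by others. Here most move less than 0.03 ppm across the whole range, while the amide beside the histidine shows one transition, in the usual histidine range, with identical endpoints in both forms. That is the behaviour of a group titrating within a folded protein, so denaturation does not explain the result.

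The 0.05 ppm separation is 30 Hz at 600 MHz, comfortably larger than the normal uncertainty in an internally referenced peak position. For the final values, fit each complete curve and take the uncertainty from the fits, the duplicates and your pH readings.

Report that calcium lowers the apparent pKa by about 0.5 unit, from 6.5 to 6.0 (calculated ΔpKa = −0.48), corresponding to roughly threefold weaker proton binding.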